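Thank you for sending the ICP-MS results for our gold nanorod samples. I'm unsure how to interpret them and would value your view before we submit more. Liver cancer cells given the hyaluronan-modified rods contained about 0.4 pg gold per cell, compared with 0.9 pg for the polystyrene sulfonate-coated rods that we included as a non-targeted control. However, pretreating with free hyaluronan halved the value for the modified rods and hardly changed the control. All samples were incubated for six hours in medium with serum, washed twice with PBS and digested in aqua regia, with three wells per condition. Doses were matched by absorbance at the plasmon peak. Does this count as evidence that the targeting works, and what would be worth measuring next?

It is encouraging evidence of hyaluronan receptor involvement, since competition affected only the modified rods, but it doesn't show improved delivery. Polystyrene sulfonate rods adsorb serum proteins and can be taken up readily, so PEG-coated rods would be a fairer baseline.

Before sending more cells, submit the dosing media for gold analysis, because coating and aggregation can skew doses matched by absorbance. Check both rods' spectra after six hours in medium too, as settling aggregates inflate apparent uptake.

Next, I would repeat the competition in three independent experiments, adding CD44 blocking or knockdown once you have confirmed expression. Include cell-free wells to measure gold stuck to plastic. PBS washes leave surface-bound rods behind, so add a 4 °C incubation or a brief iodine/iodide etch to estimate how much is internalised.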